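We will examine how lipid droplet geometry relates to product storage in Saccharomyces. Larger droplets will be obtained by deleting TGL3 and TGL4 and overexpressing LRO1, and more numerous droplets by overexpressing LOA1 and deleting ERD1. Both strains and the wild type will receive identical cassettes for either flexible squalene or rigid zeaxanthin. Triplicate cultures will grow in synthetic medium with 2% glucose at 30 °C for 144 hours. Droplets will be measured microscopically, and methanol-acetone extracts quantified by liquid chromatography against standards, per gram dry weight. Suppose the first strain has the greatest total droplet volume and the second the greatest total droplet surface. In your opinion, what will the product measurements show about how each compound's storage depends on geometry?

I start with where each molecule can dissolve. Squalene is a liquid hydrocarbon that mixes readily with neutral lipid, so its capacity should grow with core volume. Zeaxanthin is a stiff rod with hydroxyl ends, poorly soluble in oil and better accommodated among phospholipids, so it should benefit more from surface.

I do wonder whether composition could masquerade as geometry. Removing Tgl3 and Tgl4 while raising Lro1 should enrich triacylglycerol relative to steryl esters, and Loa1 affects phospholipid metabolism. To overturn the ranking, though, these changes would have to reduce capacity per unit volume or area by more than the geometric gain. The first strain's extra triacylglycerol is largely what supplies its extra volume, and it is a good solvent for squalene. Neither neutral lipid dissolves zeaxanthin well, and both strains still coat their droplets with phospholipid. I would expect composition to alter the size of the gains, but probably not to create or reverse the opposite preferences.

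I also consider that these extracts measure whole-cell accumulation. If synthesis were too weak to strain storage, extra capacity would do little, and zeaxanthin in other membranes would dilute any droplet effect. Identical cassettes do not guarantee identical flux, but 144 hours allows considerable accumulation, and a general change in precursor supply would tend to move both isoprenoids together instead of favouring a different strain for each.

I therefore expect the most squalene per gram dry weight in the large-droplet TGL3/TGL4/LRO1 strain, and the most zeaxanthin in the many-droplet LOA1/ERD1 strain, each exceeding wild type. That would support squalene storage following total volume and zeaxanthin storage following total surface, though not necessarily in strict proportion or because of flexibility alone.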